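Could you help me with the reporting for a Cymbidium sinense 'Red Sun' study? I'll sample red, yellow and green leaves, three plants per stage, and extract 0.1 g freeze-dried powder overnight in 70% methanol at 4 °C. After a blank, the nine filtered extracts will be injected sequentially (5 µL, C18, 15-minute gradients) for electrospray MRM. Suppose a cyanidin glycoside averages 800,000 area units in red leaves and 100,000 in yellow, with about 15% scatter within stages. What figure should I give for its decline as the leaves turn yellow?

MRM counts ions with a chosen precursor and fragment mass at a given retention time. Kaempferol and luteolin glycosides can share a cyanidin glycoside's transition, such as 449 to 287 for hexosides, so a leaf without cyanidin could still give a peak. However, anthocyanins normally elute well before their flavonol counterparts on acidified C18, so interference is unlikely for a correctly assigned peak. Even if the entire yellow signal were background, the true decline would only be larger.

Carryover from red extracts could also mimic residual pigment, but it would need to approach 12% and would fade over successive yellow injections, which fits poorly with 15% scatter. Ion suppression could differ between stages, but it would need to be eightfold to erase the result. That is unlikely in extracts of the same tissue, and even a 30% relative shift would leave the decline at roughly 82 to 90%.

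The figure to give is an approximately eightfold decline, or about 88%, in peak area per unit dry mass from red to yellow leaves. With three plants per stage, a rough 95% interval is 82 to 91%. It should be described as the relative abundance of this glycoside, since absolute concentration requires calibration.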